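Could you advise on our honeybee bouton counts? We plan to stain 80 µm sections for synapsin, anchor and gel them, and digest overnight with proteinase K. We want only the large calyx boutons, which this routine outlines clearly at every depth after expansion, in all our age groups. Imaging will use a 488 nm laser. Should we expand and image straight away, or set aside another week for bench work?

I'd first ask whether you are giving up information because a treatment seems too harsh for anything to remain. People do that with alkaline DNA extracts, which can sequence well after clean-up despite the strand separation that alkali causes.

In your tissue, digestion can leave material that binds fresh antibodies, so a second staining round can rescue dim images. But that helps only when brightness limits the measurement. Your routine already outlines the boutons you want, at every depth and age, so four more days of staining would add nothing that you need.

Go straight ahead. Expand the digested gels through six 15-minute changes of water, image them, and make your counts.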